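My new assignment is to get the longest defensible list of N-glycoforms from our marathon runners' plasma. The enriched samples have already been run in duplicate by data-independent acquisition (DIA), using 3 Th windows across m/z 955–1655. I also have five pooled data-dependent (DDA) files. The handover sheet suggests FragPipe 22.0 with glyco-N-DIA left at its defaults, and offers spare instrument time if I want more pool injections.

I will decline the injections. That workflow withholds glycans lacking UniMod identifiers from its library, potentially costing me almost half my identifications, and neither more data nor more search glycans restores them.

Instead, I will put the DIA files straight through Byonic, taking precursors from MS1 and keeping matches that pass a 1% false discovery rate in both duplicates. Passing them off as DDA in MSFragger should nearly fail, and DIA-Umpire would be around fourfold shallower. Those estimates are thinly supported, and extra matches can carry wrong glycans, so I will inspect important spectra myself.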